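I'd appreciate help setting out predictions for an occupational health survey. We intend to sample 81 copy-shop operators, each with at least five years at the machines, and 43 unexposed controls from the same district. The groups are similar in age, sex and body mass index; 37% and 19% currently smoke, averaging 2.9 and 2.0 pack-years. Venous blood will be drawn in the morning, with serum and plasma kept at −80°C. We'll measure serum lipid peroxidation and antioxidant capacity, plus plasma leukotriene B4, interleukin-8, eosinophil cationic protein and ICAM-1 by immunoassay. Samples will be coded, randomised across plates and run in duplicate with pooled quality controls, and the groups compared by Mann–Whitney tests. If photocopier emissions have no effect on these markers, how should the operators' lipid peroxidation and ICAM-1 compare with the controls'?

The imbalance I would think hardest about is smoking, because it raises both lipid peroxidation and soluble ICAM-1, and it is about twice as common among your operators. What matters for the group comparison, though, is the absolute gap of 18 percentage points. Most people in both groups are not current smokers, so only about 18% of the smoker versus non-smoker difference carries through to the group means.

As a rough estimate, if smoking raises these markers by 10–30%, your operators would average about 2–5% higher. The low pack-year figures, which are similar between groups, argue against the top of that range. To produce a 20% group difference, smoking would have to more than double the markers, which is implausible at this exposure.

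We can also compare that with your sampling noise. With 81 and 43 people, the standard error of the difference is about 0.19 standard deviations, and you need an observed shift of roughly 0.4 to reach significance. If smokers sit half a standard deviation above non-smokers, the imbalance contributes about 0.09. Even a full standard deviation contributes only 0.18. That makes a borderline false positive somewhat more likely, but would not usually produce a significant result, let alone a large separation.

If the emissions have no effect, you should therefore predict similar lipid peroxidation and ICAM-1 in the two groups, with heavily overlapping distributions, operators perhaps a few percent higher, and Mann–Whitney tests that are most likely non-significant. I would prespecify a smoking-adjusted analysis and a comparison of the roughly 51 and 35 current non-smokers to help interpret any marginal result. A large elevation in the operators could not reasonably be explained by this smoking imbalance.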